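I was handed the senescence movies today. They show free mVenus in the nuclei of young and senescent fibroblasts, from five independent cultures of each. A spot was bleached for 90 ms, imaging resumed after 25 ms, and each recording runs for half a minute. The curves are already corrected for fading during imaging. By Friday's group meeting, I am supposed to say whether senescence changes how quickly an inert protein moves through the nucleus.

Most people would fit an instantaneous-bleach formula and compare one diffusion coefficient, D. I can see two ways that would underestimate it. Molecules move during the bleach, and any slow ones stay in the beam and bleach deeply. A slow pool of a few percent could thus make my groups differ despite identical fast D.

I need a simulation inside each measured nuclear outline, with no flux across the edge. Each pool follows ∂cᵢ/∂t = Dᵢ∇²cᵢ − k(x,t)cᵢ, starting uniformly at 1 − f for fast molecules and f for slow ones. I will run the 90 ms bleach and 25 ms gap, tuning the bleaching rate k to match the first post-bleach profile. I cannot simply start from that image, because it does not separate the pools. Then I will sum them over the measured spot and normalise like the data, omitting imaging losses because those are already corrected.

For each group, my first least-squares fit will have f = 0. My second will free f and both coefficients, starting at 0.05, 50 µm²/s and 1 µm²/s, then from other guesses. The whole tail stays in.

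The deciding evidence is the residuals averaged across nuclei, especially the earliest ones. Reports of slow free fluorescent protein conflict, so I will keep that pool only where it removes a repeatable mismatch. If its coefficient wanders, I will share it across nuclei and see whether my conclusions survive fixing it at 0.5 and 1 µm²/s.

On Friday I will show fast D and whole-nucleus, pre-bleach f separately, with confidence intervals from resampling cultures. I should also try fluorescence correlation spectroscopy, comparing one- and two-component residuals. A bleaching estimate two to three times lower would make me doubt my model.

The evidence behind this approach is thin. A clean fit cannot exclude a small pool, and photophysics or anomalous diffusion could imitate one.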